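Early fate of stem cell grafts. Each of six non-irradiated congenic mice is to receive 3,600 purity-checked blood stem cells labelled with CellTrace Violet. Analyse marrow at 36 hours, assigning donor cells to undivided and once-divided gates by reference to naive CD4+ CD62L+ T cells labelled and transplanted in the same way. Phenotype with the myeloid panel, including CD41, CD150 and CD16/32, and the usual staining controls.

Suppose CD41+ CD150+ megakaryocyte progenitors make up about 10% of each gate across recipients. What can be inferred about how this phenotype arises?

The megakaryocyte progenitor phenotype can arise before a transplanted stem cell's first division, and it is about equally common after one division.

The graft was purity-checked, and the naive T cells mark the dye intensity of cells that have spent the same 36 hours in vivo without dividing. Neighbouring dye peaks can overlap, so some divided cells could fall in the undivided gate, but this cannot plausibly explain the result. If only divided cells had the phenotype, at a frequency of 10%, then even an undivided gate in which one cell in five was misclassified would show only 2%. To reach 10%, nearly the whole gate would have to consist of divided cells, despite matching the undivided reference. Exchanging cells between two populations with the same frequency also leaves that frequency unchanged.

Record that about 10% of undivided donor cells are CD41+ CD150+ megakaryocyte progenitors by surface phenotype, and that division is not required to acquire it.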